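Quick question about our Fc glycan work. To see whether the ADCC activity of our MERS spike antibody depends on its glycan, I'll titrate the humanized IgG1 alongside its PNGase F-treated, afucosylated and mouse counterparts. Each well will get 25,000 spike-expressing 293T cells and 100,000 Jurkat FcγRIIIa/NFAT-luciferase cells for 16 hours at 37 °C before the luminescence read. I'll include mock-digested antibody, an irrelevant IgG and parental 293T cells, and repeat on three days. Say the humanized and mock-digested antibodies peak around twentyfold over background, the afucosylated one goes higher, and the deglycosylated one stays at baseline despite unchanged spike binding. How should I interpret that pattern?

The mock digest keeps its activity, so the incubation itself did no harm, and the deglycosylated antibody still binds spike, so the defect lies in the Fc. That fits, because the Asn297 glycan maintains the conformation that FcγRIIIa binds, while omitting only core fucose strengthens the interaction.

I do wonder how far Jurkat luciferase speaks for killing, since these cells lyse nothing in this assay. For it to mislead you, NK cells would have to rank these variants differently. But they trigger ADCC through the same receptor, and your variants differ precisely in how well they bind it. Events downstream could change the size of the differences, so twentyfold induction doesn't translate into a percentage of lysis, but they wouldn't rescue an Fc that cannot engage the receptor or turn tighter binding into a disadvantage.

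With the irrelevant IgG and parental cells at baseline, I'd conclude that your antibody's ADCC activity, as measured by FcγRIIIa reporter activation, requires the Fc glycan and is enhanced by the absence of core fucose.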